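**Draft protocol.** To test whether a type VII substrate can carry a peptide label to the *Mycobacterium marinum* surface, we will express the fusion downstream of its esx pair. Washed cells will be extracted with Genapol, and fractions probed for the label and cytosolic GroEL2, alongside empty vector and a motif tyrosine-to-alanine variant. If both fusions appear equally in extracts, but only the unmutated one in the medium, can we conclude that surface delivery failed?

**Comments.** Antibody cross-reaction is the first thing most readers would query, and the empty vector covers it.

The conclusion, however, hangs on a minimal edit producing total loss of function. Such edits often spare enough function for a strong response, making the genuine effect seem nonspecific. Optogenetics has an example in the AsLOV2 C450A domain, which is meant to ignore light but switches under long illumination, probably through alternative chemistry.

Your variant is the supposedly unresponsive control, and detergent extraction is the condition in which it may respond. You could abandon a working carrier.

Equal bands would not establish failure, since motif mutation can abolish release while leaving extractability intact. The cause is unsettled and your fusion is untested, but removing the esx pair is the better-supported control.

1. Delete both plasmid esx genes, retaining the promoter, ribosome-binding site and complete fusion.
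2. Blot cells, medium, extract and extracted pellet, adding PE_PGRS proteins as an extraction marker.
3. Accept the control if the fusion is made but absent from medium and extract. If it remains extractable, test a secretion system mutant.
4. Immunostain intact bacteria before claiming display, because extractable protein may be inaccessible to antibodies.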